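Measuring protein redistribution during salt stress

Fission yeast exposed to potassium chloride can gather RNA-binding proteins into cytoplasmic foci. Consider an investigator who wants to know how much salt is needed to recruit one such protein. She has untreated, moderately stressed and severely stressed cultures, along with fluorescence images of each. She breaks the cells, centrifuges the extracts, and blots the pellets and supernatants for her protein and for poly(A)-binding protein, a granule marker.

A pellet contains only what remains assembled after lysis. If moderate stress produces fragile associations, the protein may disperse while the marker still sediments. The apparent salt threshold for recruitment would then be a threshold for stability.

To distinguish the two, divide every culture, including the untreated one, at the end of exposure. Process one portion natively. Crosslink the other while the cells are intact, using 1% formaldehyde for an hour in ice water, then quench with 0.1 M glycine and wash. Fractionate both identically, and heat the fractions in sample buffer at 95°C for 20 minutes. For each preparation, calculate:

Enrichment = (stressed pellet ÷ stressed supernatant) ÷ (untreated pellet ÷ untreated supernatant)

Native enrichment reproducibly above one indicates stable association. Visible foci with enrichment only after crosslinking suggest labile association.

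These conditions rest on slender evidence from heated budding yeast, so check them against foci counts in this system. A cytosolic enzyme such as pyruvate kinase should remain soluble. If it sediments, reduce fixation and look for unbroken cells.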